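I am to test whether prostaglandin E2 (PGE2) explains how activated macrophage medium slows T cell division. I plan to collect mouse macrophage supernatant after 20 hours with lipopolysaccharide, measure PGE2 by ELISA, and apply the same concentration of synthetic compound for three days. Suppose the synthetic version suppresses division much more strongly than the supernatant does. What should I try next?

Before hunting for an opposing factor, I should ask what makes those doses equal. The match rests on assigning an entire signal to one molecule. When a readout accepts contributions from elsewhere, the named component seems more abundant than it is.

I remember this from assays of bacterial protein injection. Whatever survives an external protease is counted as injected, yet protein inside engulfed bacteria survives as well, and possibly explains apparent differences between host cells.

My equivalent of that sheltered protein would be the other lipids the macrophages secrete. If the antibody counts them, my synthetic dose is too large, and I could invent a protective factor to explain an overdose.

ELISAs sold as PGE2-specific can overestimate in these supernatants, probably by recognising other cyclooxygenase products. Other groups have had mixed results, so my next experiment is a check. I will snap-freeze paired aliquots and send one for liquid chromatography with tandem mass spectrometry, with 2–3 ng/mL deuterated PGE2-d4 added before extraction and PGD2 resolved. Then I will compare values and repeat the treatment at the mass spectrometry concentration, taking 1 ng/mL as 2.84 nM.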